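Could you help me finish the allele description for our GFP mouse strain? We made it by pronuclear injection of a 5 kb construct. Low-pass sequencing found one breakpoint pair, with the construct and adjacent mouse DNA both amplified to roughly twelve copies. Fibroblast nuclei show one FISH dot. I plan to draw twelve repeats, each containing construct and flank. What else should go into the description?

Test that drawing first. A construct-only tandem array could coexist with your mapped repeats despite the single dot and matching counts, and low-pass sequencing easily misses its two host junctions. Digest DNA with an enzyme that cuts the construct once, then probe a Southern blot for the construct. Head-to-tail copies give a 5 kb band, while alternating copies give junction bands. Multiply twelve by the junction bands' share of the signal. Confirm that count by two-color fiber-FISH for construct and flank, also scoring fibers without flank. Draw only those copies as alternating.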